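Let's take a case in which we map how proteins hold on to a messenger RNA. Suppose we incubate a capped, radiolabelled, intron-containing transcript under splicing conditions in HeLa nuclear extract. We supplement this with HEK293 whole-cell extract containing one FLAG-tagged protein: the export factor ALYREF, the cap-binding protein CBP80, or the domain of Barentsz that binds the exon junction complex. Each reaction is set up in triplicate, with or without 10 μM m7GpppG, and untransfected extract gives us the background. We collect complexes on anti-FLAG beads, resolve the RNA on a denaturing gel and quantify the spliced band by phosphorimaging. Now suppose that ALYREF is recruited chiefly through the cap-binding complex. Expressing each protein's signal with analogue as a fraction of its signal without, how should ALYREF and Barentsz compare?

Let's write each signal as the amount of spliced RNA made, multiplied by the fraction bound by the tagged protein, multiplied by bead recovery. Once we subtract background and divide the signal with analogue by the signal without, bead recovery and expression level cancel for each protein. The amount of spliced RNA does not, because the cap-binding complex promotes removal of the first intron, and 10 μM analogue could reduce splicing appreciably. A fall in ALYREF alone would therefore be ambiguous.

But we are comparing it with Barentsz, whose signal suffers the same loss. The junction complex, once deposited, holds the RNA independently of the cap. If splicing fell to an illustrative 60% and ALYREF occupancy fell to a third, we would get 0.6 for Barentsz and 0.2 for ALYREF.

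Does that splicing factor really cancel between proteins? The supplements differ, so an overexpressed protein might alter sensitivity to the analogue. To erase our gap, though, splicing would have to be inhibited about threefold more in the Barentsz reaction. That is unlikely with the same nuclear extract supplying most of the machinery, and the spliced bands in the inputs would reveal it.

So we expect ALYREF to retain a clearly smaller fraction of its signal than Barentsz, falling in the same direction as CBP80, which shows how completely the analogue competed. Barentsz should track the yield of spliced RNA and may itself fall below one. Dividing the ALYREF fraction by the Barentsz fraction estimates the cap-dependent change in binding.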